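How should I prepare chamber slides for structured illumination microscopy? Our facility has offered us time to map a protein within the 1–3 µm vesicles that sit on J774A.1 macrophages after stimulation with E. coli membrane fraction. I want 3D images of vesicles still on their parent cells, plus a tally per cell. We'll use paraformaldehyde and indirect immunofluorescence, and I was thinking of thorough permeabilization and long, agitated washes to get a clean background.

Permeabilize with just 0.0015% SDS and 0.0006% Triton X-100, and drop the agitation. These vesicles remain easy to dislodge after paraformaldehyde. A mixture of 0.01% SDS and 0.004% Triton is already enough to detach them, so a thorough preparation could give you beautifully clean cells that lack the structures you came to image. The loss occurs at the bench, whichever microscope follows.

Here is the whole procedure. At each exchange, put the tip in a corner of the chamber and move the liquid slowly.

1. Give the cells 45 minutes at 37 °C in PBS containing 4% paraformaldehyde, then a gentle rinse.
2. Prepare the permeabilizing solution from 60 µL of 0.1% Triton, 150 µL of 0.1% SDS and 9.79 mL of PBS.
3. Leave it on the stationary slide for 8 minutes at room temperature. Replace it once with PBS.
4. Block using 5% bovine serum, and rinse.
5. Incubate for one hour with primary antibody and one hour with secondary, both diluted in PBS, rinsing carefully after each. None of these solutions, including the block, should contain Tween or any other detergent.
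6. Mount with DAPI in a medium suited to the facility's objective, and acquire your stacks.

If the vesicle interiors are dim, the first thing to try is a slight increase in both detergents. Judge the signal against an isotype chamber and one given no detergent. With each increase, count vesicles on the same cells by transmitted light before and after staining to see what it costs you. The mixture that strips them is only about sevenfold stronger, so stay well short of it.

You should have many attached vesicles to map, although numerous others will disappear even with this care. Run all chambers through the same exchanges, and present the per-cell tally as a lower bound.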